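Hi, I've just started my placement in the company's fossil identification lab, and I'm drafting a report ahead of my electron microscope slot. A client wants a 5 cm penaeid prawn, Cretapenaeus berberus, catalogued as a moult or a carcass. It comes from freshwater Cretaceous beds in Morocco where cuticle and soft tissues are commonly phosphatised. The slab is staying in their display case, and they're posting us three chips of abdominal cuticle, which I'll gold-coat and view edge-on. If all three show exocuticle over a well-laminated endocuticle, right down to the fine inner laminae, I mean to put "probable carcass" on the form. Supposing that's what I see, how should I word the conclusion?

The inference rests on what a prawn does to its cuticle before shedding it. It assumes that this species digests enough inner endocuticle for a cast skin to look different from a corpse. To favour a carcass, complete lamination must be rarer in moults, so I need to ask what independently recognised moults of this prawn look like. The criterion comes from heavily calcified lobsters, and general physiology can't tell me whether it carries over to a thin shell.

Only looking at such moults could reveal the answer, and it turns out that they can retain the whole laminated sequence, down to the fine inner layers. Material is scarce, so how often is uncertain, and weaker resorption is only a possible explanation. Even so, I have no basis for leaning either way. Muscle would discriminate in beds that commonly preserve it, as would a missing carapace on an empty, otherwise articulated body, but cuticle chips can establish neither.

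"Probable carcass" risks mislabelling a moult. I would write: "Indeterminate from the submitted chips. Endocuticle lamination is preserved but does not distinguish moults from carcasses in this species. Assignment requires inspection of the slab for muscle and carapace loss."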